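A yeast geneticist would reasonably assume that a tagged protein fragment, expressed at its natural level, simply reports on the prion aggregates it joins. However, such a fragment of Sup35 can cancel the size difference between mutant and normal aggregates, perhaps by recruiting the machinery that splits them.

An RNA biologist might equally trust a fluorescent beacon that lights up an engineered transcript. Depending on dose and cell line, it can raise both the RNA and its protein, probably by slowing RNA decay. Both tools take part in the biology, and comparisons among samples that all contain them can miss this.

**Exercise**

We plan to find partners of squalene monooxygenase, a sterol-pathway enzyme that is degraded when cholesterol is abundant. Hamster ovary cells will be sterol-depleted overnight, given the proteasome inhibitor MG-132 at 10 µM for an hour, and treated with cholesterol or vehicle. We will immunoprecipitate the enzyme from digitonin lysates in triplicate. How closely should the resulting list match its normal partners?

**Solution**

MG-132 corresponds to the fragment and the beacon, and the enzyme's complexes to the aggregates and the RNA pool. Expect good bait recovery, but suspect both gains and omissions. With HMG CoA reductase in human fibroblasts, limited evidence shows that MG-132 preserves the bait and boosts one partner, Insig-1, while diminishing another, UBIAD1. Better controls can thus accompany a weakened real interaction. Whether this enzyme behaves similarly must be checked.

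Run an inhibitor-free time course, blotting for bait and any known partners, and choose an early harvest with adequate bait. The 45 minutes used for reductase may not transfer. Then cross cholesterol with inhibitor in four arms, comparing partner-to-bait ratios. A suppressed partner should give a higher ratio without MG-132. Reject no candidate until it has been tested without the drug.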